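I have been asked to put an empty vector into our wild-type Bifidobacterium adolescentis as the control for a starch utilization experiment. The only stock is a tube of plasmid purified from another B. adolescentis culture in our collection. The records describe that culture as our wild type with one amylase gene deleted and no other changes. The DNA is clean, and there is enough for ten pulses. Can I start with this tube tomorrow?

Whenever plasmid comes from a Bifidobacterium, I check whose methylation it carries. An unrelated strain, even within the species, can supply a pattern that transforms worse than none, and then I would prepare the DNA in dam⁻ dcm⁻ E. coli. This donor, however, is my recipient minus an amylase gene. Its methyltransferases and specificity genes are unchanged, so the plasmid already has the protection it needs. I will use the tube as it is, adding 250 ng to 100 µL of cells, and run a no-DNA control beside it.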